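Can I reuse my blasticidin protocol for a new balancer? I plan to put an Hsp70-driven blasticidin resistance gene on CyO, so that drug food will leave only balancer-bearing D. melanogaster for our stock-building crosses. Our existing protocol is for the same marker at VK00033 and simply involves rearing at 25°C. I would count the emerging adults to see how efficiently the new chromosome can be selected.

Test whether it needs heat first. Blasticidin selection works unheated at VK00033, where hph requires heat, but at one TM6B insertion full blasticidin resistance requires heat too, probably because of position. Rear one-copy carriers and matched non-carriers on solvent and several doses. Keep half at 25°C, and give half 30 minutes at 37°C every two days for a week, beginning 24 hours after setup. Compare survival with identically treated solvent vials. Choose an unheated dose that kills all non-carriers and spares carriers, or failing that, a heated one. If neither works, change doses or marker.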